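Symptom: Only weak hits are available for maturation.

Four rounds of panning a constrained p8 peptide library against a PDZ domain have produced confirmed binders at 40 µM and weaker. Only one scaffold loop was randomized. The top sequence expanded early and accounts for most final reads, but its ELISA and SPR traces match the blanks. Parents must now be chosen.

Remedy: Keep the top sequence as a provisional parent beside the strongest confirmed binder. Its negatives may only reflect assay sensitivity, and it could mature further, although the success rate is unknown. Look for competition between its titrated phage and a confirmed peptide. Map it through two selection rounds of individual NNK substitutions at all non-cysteine positions. Remove it if omitting target leaves recovery and preferences unaltered. If it passes, hold the original loop constant and build a fully random library for each remaining loop. Select these on p8, where avidity retains weak binders, before attempting p3.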